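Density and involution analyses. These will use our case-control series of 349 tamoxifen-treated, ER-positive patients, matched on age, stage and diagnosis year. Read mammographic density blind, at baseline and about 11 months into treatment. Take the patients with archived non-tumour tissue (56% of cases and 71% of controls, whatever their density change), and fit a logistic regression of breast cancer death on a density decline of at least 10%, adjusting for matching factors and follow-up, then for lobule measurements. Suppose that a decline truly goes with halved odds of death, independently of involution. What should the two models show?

Both models should give an odds ratio of about 0.5 for breast cancer death in patients whose density declined by at least 10%, with little change when the lobule measurements are added.

Tissue is available for fewer cases than controls, which raises the question of selection bias. To distort the odds ratio, however, availability would have to depend on density change within the case or control group, and here it does not. Cases with and without a decline are both retained at 56%, so their odds of having a decline are unchanged. The same holds for controls at 71%. The sampling fractions cancel from the odds ratio and alter only the intercept, just as choosing a different number of controls per case would. The restriction does leave only roughly two thirds of the 349 patients, so confidence intervals will be roughly a quarter wider on the log scale, and the estimate may fall somewhat either side of 0.5 by chance.

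Adding lobule measurements would substantially weaken the association if involution accounted for it, but we have supposed that the association is independent of involution. The density coefficient should therefore stay about the same, even if the lobule measurements carry some prognostic information of their own. Report the two estimates side by side, fitted in the same patients. Their agreement would indicate that measured involution does not explain the better outcome accompanying a density decline.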